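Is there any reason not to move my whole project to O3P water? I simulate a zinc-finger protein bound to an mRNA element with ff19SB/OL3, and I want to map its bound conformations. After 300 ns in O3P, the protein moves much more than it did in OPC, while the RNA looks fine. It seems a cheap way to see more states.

Keep fixed-charge water for production. O3P with ff19SB/OL3 can disorganize a protein on this timescale while its RNA looks normal. Before counting new states, check protein-only RMSD and zinc distances, and view the loops and termini for unraveling.

Don't assume OPC is safe either, since interfaces and intricate RNA folds that survive 500 ns can break later. Run ff14SB/OL3 in SPC/E alongside it, restrain the zinc in both, and track interface and RNA tertiary contacts throughout. These warnings rest on few systems, so make that comparison on yours.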